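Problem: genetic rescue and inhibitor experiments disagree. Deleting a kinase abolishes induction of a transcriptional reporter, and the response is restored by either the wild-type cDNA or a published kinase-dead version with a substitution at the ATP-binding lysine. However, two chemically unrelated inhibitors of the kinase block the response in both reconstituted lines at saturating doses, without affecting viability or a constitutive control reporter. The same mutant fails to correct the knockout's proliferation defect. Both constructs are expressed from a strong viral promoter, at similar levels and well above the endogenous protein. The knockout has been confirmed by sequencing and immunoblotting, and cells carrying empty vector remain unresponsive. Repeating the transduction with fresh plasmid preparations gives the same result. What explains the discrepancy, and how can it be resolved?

Most likely the lysine mutant retains some activity, as some published kinase-dead alleles do. Overexpressed, it supplies enough for the reporter but not for proliferation, which may simply need more, and the inhibitors remove the remainder. Less likely, the drugs disrupt a scaffolding function or share an off-target.

1. Measure direct substrate phosphorylation in empty vector, wild-type and mutant cells, with and without inhibitor. Drug-sensitive signal above empty vector supports residual activity, although a negative blot cannot exclude it. Dilute wild-type lysate into knockout lysate to check that you can detect less than 10% of normal signal.
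2. Express the mutant at endogenous levels, alongside a magnesium-binding aspartate mutant and a double mutant. Loss of rescue with stable protein that localizes and binds partners normally indicates that catalysis is required.
3. If all three still rescue, test a validated inhibitor-resistant allele. A restored response under drug shows on-target action, pointing to disrupted scaffolding, whereas continued inhibition indicates an off-target.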